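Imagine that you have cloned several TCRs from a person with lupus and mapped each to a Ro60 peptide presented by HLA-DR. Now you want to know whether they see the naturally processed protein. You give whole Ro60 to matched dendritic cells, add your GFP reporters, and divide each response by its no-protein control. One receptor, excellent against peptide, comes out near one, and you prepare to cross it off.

Look at your denominator first. Dendritic cells make Ro60, so this receptor may already be responding to their supply. Treat both unloaded and loaded cells with HLA-blocking antibody or isotype at 10 µg/mL. If blockade lowers a high unloaded signal, keep the receptor. Then measure loaded minus unloaded on the same donor's monocytes or PBMCs, where added protein may still make a visible difference. We don't know how often this happens, and blockade cannot identify the peptide, so confirm with Ro60 knockdown and donors sharing only the restricting allele.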